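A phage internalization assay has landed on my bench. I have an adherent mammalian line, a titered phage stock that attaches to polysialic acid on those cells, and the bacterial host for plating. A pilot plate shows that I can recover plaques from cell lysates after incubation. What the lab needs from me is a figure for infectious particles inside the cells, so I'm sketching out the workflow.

Most people would reach first for cold glycine at about pH 2 to clear the surface. With this sort of phage, though, I could end up with misshapen cells that still have particles attached, all of which I'd score as internal. Weaker acid is unlikely to remove more, and even proteinase K won't inactivate everything.

I only need the phage to let go, and flooding it with its own receptor should achieve that. My sequence will be two medium washes, then three rounds of fresh polysialic acid at 1 mg/mL in medium, each lasting five minutes at 37 °C, then five changes of PBS. After lifting and washing the cells, I'll lyse one set and leave an otherwise identical set whole. The figure I report is the first titer minus the second. If whole cells yield more than a minor fraction, I need more competitor or more rounds.

The case against acid is only qualitative, from a single phage and cell line. I'll inspect morphology myself and see whether cells loaded at 4 °C strip clean.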